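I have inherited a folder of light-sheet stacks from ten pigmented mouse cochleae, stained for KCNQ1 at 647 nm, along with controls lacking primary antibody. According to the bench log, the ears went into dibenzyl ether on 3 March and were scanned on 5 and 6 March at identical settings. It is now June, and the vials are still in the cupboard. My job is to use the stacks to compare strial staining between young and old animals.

The natural first move is to outline the stria, subtract background and compare mean intensities between ages. Is there any reason for me not to?

I would hesitate if the tissue had spent more than a week or two in dibenzyl ether before scanning. The stria then acquires its own fluorescence at 647 and particularly 790 nm, sometimes brighter than the antibody signal, even though the dye survives. Subtracting adjacent tissue cannot correct that. It is the reason for clearing in small batches, or in ethyl cinnamate, when bookings are spread out.

These stacks, though, were recorded after two and three days in the solvent, well inside the first week. Whatever has happened in the vials since March cannot affect the files.

So I will do the ordinary analysis. I will outline the stria in matching turns while blind to age, subtract background consistently, and look over the no-primary controls as I would for any stain. Then I will compare the groups using one value per mouse. Nothing needs to be cleared or scanned again.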